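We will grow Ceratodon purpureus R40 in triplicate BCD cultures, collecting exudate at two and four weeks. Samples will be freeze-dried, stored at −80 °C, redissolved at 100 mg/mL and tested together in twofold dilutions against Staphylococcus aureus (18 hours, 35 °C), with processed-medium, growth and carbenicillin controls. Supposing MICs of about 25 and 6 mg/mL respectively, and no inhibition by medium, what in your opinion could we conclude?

The obvious reading is that C. purpureus R40 releases material that inhibits S. aureus, and that the four-week exudate is about four times as potent per unit dry mass as the two-week exudate. The inactive processed medium argues against BCD ingredients or the preparation causing the inhibition, while the growth and carbenicillin controls establish that the assay works.

Could freezing and thawing have damaged the active compounds enough to undo this? Any loss would raise the MICs, so it could make the exudate look weaker but would not create the inhibition. To produce the difference between ages, handling would have to destroy roughly three quarters of the activity in the two-week samples while sparing the four-week ones. Both are freeze-dried, redissolved and tested in the same way. The only built-in difference is about two extra weeks of storage for the earlier harvest, spent dry at −80 °C, where degradation is extremely slow. Nothing here calls for repeated thawing either. A modest loss shared by both would leave their ratio intact, so storage is not a credible explanation for the result.

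The dilution series sets the precision. MICs commonly vary by one twofold step, and 25 versus about 6 mg/mL is two steps. If the triplicate cultures agree, that is a meaningful difference, although its size is approximate. These values describe crude dried material and measure growth inhibition, so they do not give the potency of an individual compound or establish killing.

The straightforward reading holds. Under these culture conditions, the moss produces exudate that inhibits S. aureus, and material collected at four weeks is roughly fourfold more potent by weight than that collected at two. The four-week harvest is the better starting point for isolating the active components.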